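It is easy to write off spiders stored for years in room-temperature 95% ethanol as useless for RNA sequencing. They can nevertheless supply thousands of coding sequences, probably because dehydration preserves fragments long enough to be assembled.

Alkaline extraction likewise looks fatal for tuberculosis sequencing, because it separates DNA strands that library preparation needs paired. Yet some alkaline extracts sequence well after clean-up. How enough usable DNA survives or re-forms is unknown.

In both, apparent ruin leaves enough to read.

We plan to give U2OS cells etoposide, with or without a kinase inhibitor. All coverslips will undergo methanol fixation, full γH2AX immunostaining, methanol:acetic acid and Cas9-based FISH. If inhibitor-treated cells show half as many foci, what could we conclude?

Again, harsh handling precedes measurement, inviting us to underrate what remains.

| Case | Threat | Readable remainder |
|---|---|---|
| Spiders | Storage | RNA fragments |
| Tuberculosis | Alkali | Usable DNA |
| Coverslips | Acid | Bound antibodies |

Dismissing the counts as debris from stripping could discard a real inhibitor effect.

What the analogies cannot supply is the order. Acid before antibodies largely eliminates histone staining, while staining finished on methanol-fixed cells can survive without crosslinking. Counts stay similar, even if contrast and colocalization suffer.

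Labs have had mixed results, so run methanol-only coverslips for both conditions, starting with about 50 cells each per replicate. Set thresholds for the FISH samples on fully processed cells. If the halving appears within each protocol, conclude that the inhibitor reduces γH2AX focus numbers.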